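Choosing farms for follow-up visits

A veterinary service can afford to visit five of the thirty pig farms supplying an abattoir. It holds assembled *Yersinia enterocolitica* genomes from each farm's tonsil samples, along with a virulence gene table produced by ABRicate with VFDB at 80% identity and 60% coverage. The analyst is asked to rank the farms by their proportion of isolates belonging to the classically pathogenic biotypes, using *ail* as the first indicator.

The ranking depends on trustworthy negatives. This screen can miss *ail* in every *Y. enterocolitica* carrier, probably because its reference is too divergent, making affected farms look clear. It can meanwhile detect other virulence genes and *Y. pseudotuberculosis ail*, so those hits offer no reassurance.

Database versions may differ, so first run a known *Y. enterocolitica* carrier with identical settings. If it fails, treat carriage as undetermined. Annotate the assemblies with Bakta and confirm candidates against *Y. enterocolitica ail*. Only then rank the farms, supporting biotype assignments with sequence type and *ystA*.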